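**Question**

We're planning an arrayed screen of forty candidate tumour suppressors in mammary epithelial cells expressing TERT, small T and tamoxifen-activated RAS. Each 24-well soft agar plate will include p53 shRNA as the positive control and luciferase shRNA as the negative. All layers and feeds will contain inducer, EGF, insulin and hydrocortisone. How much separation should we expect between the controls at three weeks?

**Best answer**

Notice that every gene gets judged in a single, undemanding environment. Anything that acts only together with a challenge will score as inert there. For a distant example, laser light can have no effect on control mice until they receive the dopamine blocker raclopride, when it makes them move more, perhaps by stirring them from sedation. The drug-free test doesn't predict that.

Your fully supplemented wells are like that drug-free test, and the missing circumstance may be a shortage that engages p53. You could get little or no separation, and also lose candidates that work through p53.

The trouble lies in the negative control: given EGF, insulin and hydrocortisone continuously, these cells can make many colonies without losing p53. Withholding all three at first reduces that growth and brings out the knockdown's advantage.

Before screening, run both controls with and without a delay. Wash the cells, include inducer in both layers and the overlay, and add no supplements until day 3. Then feed complete medium and inducer every two to three days, at identical volumes. Screen under whichever schedule gives few luciferase-shRNA colonies and plenty with p53 shRNA.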